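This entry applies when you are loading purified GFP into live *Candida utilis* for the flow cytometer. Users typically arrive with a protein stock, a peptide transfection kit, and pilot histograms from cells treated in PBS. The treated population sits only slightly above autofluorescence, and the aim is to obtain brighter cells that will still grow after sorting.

1. Leave the walls on. Xfect carries even the much larger β-galactosidase into intact cells about as well as into spheroplasts, which are more fragile.
2. Harvest from YPD below OD600 1, because early-log cells favor delivery.
3. Wash into salt-free 10 mM MES, pH 6.0, at about 4 × 10⁷ cells/mL. Buffer matters most. Together with early harvest, it can more than double delivered enzyme activity, though the gain for GFP needs checking.
4. Titrate GFP around 50 µg, since doses vary by cargo, allowing 30 minutes with Xfect at room temperature for complexes to form.
5. Incubate with cells for 60 minutes at 30°C, then wash away free protein with PBS.
6. Apply 1% trypsin in PBS for five minutes at 37°C and wash. Include a peptide-free control and inspect by microscopy, because GFP can resist proteolysis and cytometers also count surface fluorescence.
7. Rest cells in YPD for 30 minutes at 30°C so they can resume growth.
8. Test new strains in MES and PBS at early and mid-log phase, because these settings derive from a single strain.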